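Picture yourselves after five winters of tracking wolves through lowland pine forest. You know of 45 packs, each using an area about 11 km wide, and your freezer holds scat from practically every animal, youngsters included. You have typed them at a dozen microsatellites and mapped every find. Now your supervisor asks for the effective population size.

Your first instinct is probably to discard relatives far and wide, since fewer siblings should mean a bigger estimate. But with almost everyone genotyped, stretching to 25 km can shrink it by over a third. So thin first-degree relatives only within one territory, here 11 km, and then run COLONY's sibship analysis. The evidence is slim, so try distances on either side and compare them with a demographic estimate. For European wolves, that is roughly the number of packs. If wide thinning puts you far below 45, suspect your cutoff first.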